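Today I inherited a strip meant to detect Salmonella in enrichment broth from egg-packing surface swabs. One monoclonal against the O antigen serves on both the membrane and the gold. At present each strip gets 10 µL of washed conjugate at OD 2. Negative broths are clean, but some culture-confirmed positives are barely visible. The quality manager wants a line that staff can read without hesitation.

I need to vary coating and gold dose together, crossing 0.5, 1, 1.5 and 2 times the lowest salt-resistant antibody loading with OD 0.5–8, always in 10 µL. Duplicate weak-positive and negative broths will identify the darkest stable option with clean blanks.

Simply adding more is a gamble, because even washed detector might occupy the repeated epitopes my capture line needs. Cutting back blindly is no safer. Some same-antibody strips prefer OD 0.5, but Salmonella strips can improve until background limits them around OD 4–6. With evidence this mixed, my own grid must decide.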